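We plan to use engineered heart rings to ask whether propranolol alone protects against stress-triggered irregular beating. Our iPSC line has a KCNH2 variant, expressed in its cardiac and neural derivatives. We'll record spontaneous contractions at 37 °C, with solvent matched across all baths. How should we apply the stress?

Most people would ask about vehicle effects, but your matched solvent covers those. I'd look at whether your challenge skips a stage of the real process, because any difference residing in that stage then goes untested. Yeast adapted to ferment xylose can look ordinary when pregrown on it, possibly because their advantage lies in switching over from glucose.

A bath agonist skips the firing of sympathetic nerves, so you could see calm rings and overrate propranolol. KCNH2 variants can make those neurons hyperactive. For the two variants characterised, isoprenaline actually regularises beating, while nerve activation causes irregularity that persists under propranolol.

To check yours, fuse variant-carrying sympathetic organoids to the rings and allow six weeks. Add 100 nM atropine, since the organoids also contain cholinergic neurons, then 30 µM nicotine, with and without 1 µM propranolol pretreatment. Compare the standard deviation of interbeat intervals in the first 30 seconds with baseline.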